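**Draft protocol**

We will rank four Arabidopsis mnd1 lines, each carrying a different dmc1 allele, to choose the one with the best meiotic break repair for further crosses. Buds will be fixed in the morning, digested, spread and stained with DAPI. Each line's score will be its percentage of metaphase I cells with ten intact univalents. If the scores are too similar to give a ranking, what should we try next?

**Comments**

The score records a structure being present, whereas the choice depends on how it performs afterwards. Structures can survive the loss of their function, so such scores flatter failures and can blur real differences. In neurons, for example, two membrane-fusion proteins still give an association signal at synapses after their third partner is cut and release has stopped.

Here the reassuring signal is the univalent. Its broken pieces can probably be held in place by cohesion with the sister chromatid. A tie could therefore conceal unequal repair, or poor repair in every line, and counting more metaphase I cells would not tell you which.

Damage hidden in meiosis I shows when sisters separate, so move the comparison there.

1. Find about 50 anaphase II or early telophase II cells per line, from several plants, with wild-type and single-mutant controls. Exclude metaphase II from this count.
2. Record fragment numbers and bridges, since nearly every cell may be damaged even in the best line.
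3. Compare seeds per silique with the corresponding dmc1 single mutant.
4. Call a line repaired only if breaks form and both fragmentation and fertility approach that control.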